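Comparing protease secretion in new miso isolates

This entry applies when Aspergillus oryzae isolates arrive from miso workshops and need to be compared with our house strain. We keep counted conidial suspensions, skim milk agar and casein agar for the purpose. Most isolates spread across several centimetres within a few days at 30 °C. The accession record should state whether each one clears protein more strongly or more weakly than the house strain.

1. Spot about 1,000 conidia on replicate plates of equal depth and identical nitrogen source, so that strains start alike. Omit nitrate, which can suppress weak halos.
2. Grow for 3 days at 30 °C, then mark the colony edges and photograph. Do not score yet, because mycelium may cover the clearing. Earlier readings may catch too little enzyme.
3. Bag the plates and hold them at 4 °C for 7 days. This step matters most, because the colony essentially stops while secreted protease keeps diffusing and digesting.
4. Check that colonies stayed at their marks, a known producer cleared beyond its edge, and blank agar stayed opaque. The schedule has had little testing, and it fails if growth continues in the cold.
5. Flood casein plates with 0.4 M trichloroacetic acid to precipitate undigested protein.
6. Record colony diameter C, clearing diameter H and halo width, (H − C)/2. Read every strain on day 10, since halos widen with time.
7. Confirm important differences in culture supernatants, because plates give only a rough ranking.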